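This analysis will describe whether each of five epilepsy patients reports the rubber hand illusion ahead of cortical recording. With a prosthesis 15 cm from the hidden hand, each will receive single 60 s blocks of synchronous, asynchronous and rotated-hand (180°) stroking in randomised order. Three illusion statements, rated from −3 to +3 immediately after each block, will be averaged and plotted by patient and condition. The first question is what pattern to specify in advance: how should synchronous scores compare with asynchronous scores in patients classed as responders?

The rubber hand illusion depends on seen and felt touch coinciding on a hand in a plausible position. Synchronous stroking meets both requirements, whereas asynchronous stroking breaks the temporal match. A conventional offset of roughly 500 to 1000 ms exceeds the approximately 300 ms tolerance of the illusion, while manual errors of some tens of milliseconds fall well within it. The 15 cm separation is also inside the roughly 30 cm range over which the illusion is readily induced.

One possible concern is that a block could end before the illusion develops. Onset in susceptible people typically takes roughly 10 to 30 s, leaving 30 to 50 s of illusion in a 60 s block. An unusually slow responder could be missed, but onset would need to be two to six times slower than usual to erase the contrast. Carryover is similarly limited: ownership generally fades over seconds to tens of seconds, so a full minute of conflicting stimulation should largely remove it before the next rating. Immediate ratings also leave little time for forgetting.

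The pattern to specify is therefore higher synchronous than asynchronous scores in responders. A reasonable advance criterion is a synchronous mean of at least +1 that exceeds the asynchronous mean by at least one point. Rough expectations are +1 to +3 for synchronous stroking and zero or below for asynchronous stroking, with rotated-hand scores also low. Because the synchronous advantage defines a responder, it serves to describe each patient, with the rotated condition providing a separate check on general agreement with the statements.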